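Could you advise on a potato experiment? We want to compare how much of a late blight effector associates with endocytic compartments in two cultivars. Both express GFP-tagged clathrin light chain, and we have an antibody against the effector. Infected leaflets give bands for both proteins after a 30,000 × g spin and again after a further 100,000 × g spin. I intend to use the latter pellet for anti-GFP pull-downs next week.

You could wrongly score both cultivars as nearly negative. Clathrin stays on plant vesicles into the early endosome, so most capturable effector probably sediments with larger compartments at 30,000 × g, however convincing both crude pellets look.

Build your comparison on that slower pellet, keeping detergent out during resuspension and bead capture. This preference comes from limited work in Nicotiana benthamiana, so verify it in each cultivar. Pull down from both pellets using equal leaflet mass, and confirm your choice by total eluted effector and effector per unit of captured clathrin.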